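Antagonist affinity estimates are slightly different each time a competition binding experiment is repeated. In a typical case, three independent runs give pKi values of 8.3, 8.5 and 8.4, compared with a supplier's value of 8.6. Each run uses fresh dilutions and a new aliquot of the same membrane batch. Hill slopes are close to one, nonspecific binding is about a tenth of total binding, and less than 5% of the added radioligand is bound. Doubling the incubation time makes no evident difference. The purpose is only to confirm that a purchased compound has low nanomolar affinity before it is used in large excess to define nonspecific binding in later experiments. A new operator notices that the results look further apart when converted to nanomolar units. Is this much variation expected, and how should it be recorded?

Yes, this is expected, and the agreement is good. Independent binding experiments commonly differ by 0.2 to 0.3 log units. The 0.2 log unit gap from the supplier's value is also ordinary, given differences in membranes, buffer and radioligand, and the assay checks give no reason for concern.

The results look further apart in nanomolar units because pKi is logarithmic, with 0.3 units representing a twofold change. The three runs correspond to 5.0, 3.2 and 4.0 nM, a range of only 1.6-fold, against the supplier's 2.5 nM. Calculate the mean and error on the pKi values, because affinity estimates are approximately normally distributed on the log scale, and convert only at the end.

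A suitable record is "pKi 8.4 ± 0.1 (mean ± SD, three independent experiments on one membrane batch), corresponding to a Ki of 4.0 nM". Keep the individual values alongside it, with the compound lot and the radioligand concentration and Kd used in the Cheng-Prusoff correction.

Low nanomolar affinity is confirmed, and no further repeats are needed. For defining nonspecific binding, about 1,000 times the Ki, or 4 µM, is ample with the radioligand near its Kd.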